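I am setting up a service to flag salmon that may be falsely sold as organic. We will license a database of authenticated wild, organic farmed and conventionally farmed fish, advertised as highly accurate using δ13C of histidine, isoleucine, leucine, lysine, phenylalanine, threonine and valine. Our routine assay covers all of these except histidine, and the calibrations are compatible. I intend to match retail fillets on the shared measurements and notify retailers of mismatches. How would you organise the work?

First establish whether organic and conventional fish stay distinguishable without histidine. The advertised accuracy belongs to seven amino acids, and a model using six will label every fillet even if the farmed classes overlap.

One omission can be enough. In a library of cultured algae, removing isoleucine confuses diatoms with prasinophytes, perhaps because the remaining amino acids miss what distinguishes them, while removing lysine leaves the groups separate. Whether histidine matters for salmon is something your database must show.

1. Obtain the values for individual reference fish, and agree on a tolerable rate of false accusations.
2. Subtract each fish's seven-value mean from its values, and fit linear discriminant analysis.
3. Repeat with your six amino acids, centring over those six.
4. Cross-validate both models and compare organic–conventional errors in each direction. Easily identified wild fish could make overall accuracy look excellent while this pair fails.

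If the six-value model meets your limit and still catches conventional fish, centre fillets the same way and begin screening. If only the full model does, add histidine before notifying any retailer.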